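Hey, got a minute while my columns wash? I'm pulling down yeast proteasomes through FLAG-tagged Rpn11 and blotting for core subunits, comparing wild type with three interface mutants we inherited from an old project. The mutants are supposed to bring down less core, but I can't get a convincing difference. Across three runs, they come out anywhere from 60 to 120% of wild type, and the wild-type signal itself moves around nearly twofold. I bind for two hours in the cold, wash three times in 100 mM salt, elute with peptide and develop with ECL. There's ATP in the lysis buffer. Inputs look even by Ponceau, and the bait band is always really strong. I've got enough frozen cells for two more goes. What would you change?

I'd fix the measurement first. That very strong bait band is probably saturated on ECL, hiding differences in recovery, and even inputs won't correct for those. Before thawing more cells, rerun leftover eluates beside a twofold dilution series of wild type. Use fluorescent secondaries if you can, or unsaturated camera exposures, and divide core by Rpn11 in each lane. If the wild-type ratios tighten up, you may already have your answer.

Next, check that ATP is in the washes too, since losing it lets core fall off unpredictably. Use 1 to 2 mM fresh ATP, 5 mM MgCl2 and 10% glycerol throughout, cut binding to an hour, and time the washes identically. If today's washes lack ATP, add it now.

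Your conditions may also be too gentle to expose a weak interface. On the first remaining go, split each strain's loaded beads across 100, 200 and 300 mM salt. Use the last go to repeat, in duplicate, whichever condition best separates the mutants while wild type still holds its core.

Meanwhile, sequence the mutations, since the strains are inherited, and save some lysate for a native gel with a core blot. That skips the binding and washing, and is your best fallback. If both assays look like wild type, check whether the original phenotype needed heat or another stress.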